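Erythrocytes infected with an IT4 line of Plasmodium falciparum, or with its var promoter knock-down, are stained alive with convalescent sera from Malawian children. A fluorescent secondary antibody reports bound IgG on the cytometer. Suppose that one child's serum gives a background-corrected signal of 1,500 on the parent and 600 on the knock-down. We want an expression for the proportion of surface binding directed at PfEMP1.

The comparison line has its var expression turned down but its export machinery intact, so any PfEMP1 it still makes can reach the surface.

Let V be binding to parental PfEMP1, N be binding to everything else, and r be the proportion of V that survives knock-down. If signals add and the lines share their other antigens, the parent gives P = V + N and the knock-down gives K = rV + N. Subtraction yields only (1 − r)V. Since rV can be about as large as N, reading K as N roughly doubles the remainder.

We need a third signal, T, for which r is near zero. A matched knockout of the trafficking protein SBP1 supplies it. Failing that, use trypsin at 10 µg/mL, which generally cleaves PfEMP1 and reportedly spares RIFINs. At 1 mg/mL, RIFINs are cut too, and N shrinks.

1. Incubate stage-matched pigmented trophozoites of both lines in PBS with or without 10 µg/mL TPCK-treated trypsin for 15 minutes at 37 °C. Add inhibitor and wash.
2. Stain all four preparations with test and malaria-naive sera at 1:10.
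3. Take infected minus uninfected geometric mean fluorescence. Retain sera exceeding the naive mean plus three standard deviations on mock parental cells, then subtract each preparation's naive mean.
4. With T from the digested knock-down, calculate **V/P = (P − T)/P** and **N/P = T/P**. Also give the conservative estimate (P − K)/P and the leftover (K − T)/P.

If T were 300 here, the PfEMP1 share would rise from 60% to 80%.

Equating T with N rests on sparse, indirect evidence. Look for a plateau across 0, 5 and 10 µg/mL, with both lines nearing one floor. Blot for RIFIN and STEVOR survival, including high-dose and intracellular protein controls. Resistant PfEMP1 defeats the digestion, loss of other antigens inflates V, and N never identifies a particular protein family.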